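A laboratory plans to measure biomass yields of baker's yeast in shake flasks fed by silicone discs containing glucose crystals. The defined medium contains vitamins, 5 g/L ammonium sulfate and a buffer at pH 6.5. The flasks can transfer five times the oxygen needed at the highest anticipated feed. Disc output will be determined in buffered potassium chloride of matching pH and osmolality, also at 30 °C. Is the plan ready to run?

Oxygen shortage is the usual worry in flasks, but the fivefold margin disposes of it. Less secure is the use of a simplified solution to characterise a device that will work in a fuller one. Matching the physical conditions does not match the chemistry, and any effect of a missing solute passes unseen into every quantity calculated from the calibration.

The solute of concern here is ammonium, at about 75 mM. In standard commercial release plates, which also hold glucose in silicone, it roughly halves measurable delivery at 20 mM and above, possibly because ammonia reacts with glucose in the matrix. If the discs behave likewise, the laboratory will divide its biomass by twice the measurable feed and may report an inefficient yeast.

For discs this remains a suspicion. One reformulated high-release silicone is almost indifferent to ammonium, so neither the sensitivity nor a correction factor can be borrowed from another product.

The plan therefore needs one change: calibrate these discs in the actual medium, ammonium sulfate included, without yeast. Use three separate flasks per time point over the intended run, and weigh them to allow for evaporation. Fit m = v × t + m0, where m is glucose mass, v the rate, t time and m0 the initial burst. A parallel buffer series would reveal any sensitivity to the medium, but calculate yields from the series in medium.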